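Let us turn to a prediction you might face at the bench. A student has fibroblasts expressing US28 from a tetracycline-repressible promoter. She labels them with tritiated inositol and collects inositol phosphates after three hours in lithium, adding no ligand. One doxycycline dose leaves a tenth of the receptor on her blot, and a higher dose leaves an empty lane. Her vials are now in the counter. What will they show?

Begin by converting protein to activity with a curve that levels off. Write S = R(1 + K)/(R + K), where S is the fraction of signal left, R is the fraction of receptor left, and K is the expression giving half the plateau. Try K = 0.1. Her first dose gives 0.11 divided by 0.2, or roughly half the signal.

If you guessed a tenth, you assumed that every receptor adds equally to the output. But US28 is so active on its own that a small amount probably keeps the downstream machinery almost fully occupied. You know this as receptor reserve, and here it appears without an agonist.

What about the empty lane? It tells us only that the protein is below detection. Those cells may still signal substantially, so she must subtract background from receptor-negative cells, after normalizing to incorporated label, and then divide treated by untreated.

Our K rests on sparse evidence. She should titrate doxycycline, measure protein and signal together, and fit her own value, watching the lowest points especially closely.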